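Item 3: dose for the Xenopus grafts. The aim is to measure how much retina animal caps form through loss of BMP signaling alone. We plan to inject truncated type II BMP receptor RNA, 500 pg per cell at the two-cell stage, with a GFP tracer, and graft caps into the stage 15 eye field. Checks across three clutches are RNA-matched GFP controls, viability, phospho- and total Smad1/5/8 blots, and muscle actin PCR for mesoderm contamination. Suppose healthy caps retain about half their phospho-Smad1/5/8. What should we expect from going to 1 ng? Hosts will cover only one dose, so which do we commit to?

A truncated receptor inhibits by competing for ligand and receptor partners, so doubling its RNA need not eliminate the remaining signal. Under simple competition, a dose that leaves half the phospho-Smad1/5/8 would, when doubled, leave about a third. Uneven RNA distribution or saturated translation could make the gain smaller.

The cost is a possible loss of selectivity. BMP and Activin/Nodal signaling share receptor components, and an abundant dominant-negative receptor may interfere with complexes that activate Smad2/3. Reduced Smad2/3 signaling can itself favor anterior neural fate. Caps given 1 ng might therefore form more retina partly because a second pathway was inhibited, and the result would look just like the benefit of a more complete BMP block. Results on this effect differ between labs, so it is a risk rather than a certainty, but it bears directly on a measurement attributed to BMP loss alone.

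The planned checks would not expose it. RNA-matched GFP controls and viability address RNA burden and toxicity, but a cap with both pathways inhibited can be perfectly healthy. The Smad1/5/8 blots see only the intended branch. Muscle actin PCR detects contaminating muscle, whereas suppressing Activin/Nodal signaling would also give a clean negative. Three clutches would reproduce the confound without identifying it.

Staying at 500 pg has its own price, since partial inhibition may underestimate what complete BMP loss could produce. However, 1 ng would probably also be partial, while being harder to attribute. With hosts for only one dose, a retinal yield tied to a measured halving of BMP signaling is the more defensible result. Even that dose is not guaranteed to be selective, though this can be tested without using hosts.

The grafts should use 500 pg per cell, with phospho- and total Smad2 added to the cap blots beforehand. If Smad2 phosphorylation is detectable and matches the GFP controls, the yield can be reported as the effect of partial BMP inhibition. If it is reduced or cannot be measured, the claim of BMP loss alone should be dropped.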